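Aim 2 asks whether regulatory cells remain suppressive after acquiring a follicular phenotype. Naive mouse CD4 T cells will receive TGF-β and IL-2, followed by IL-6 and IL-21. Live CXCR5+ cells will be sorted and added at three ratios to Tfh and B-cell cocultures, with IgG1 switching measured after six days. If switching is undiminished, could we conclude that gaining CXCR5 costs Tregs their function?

Review: This design establishes an identity, applies a second treatment, and then selects only for what that treatment adds. Whenever the second signal can reverse the first, the selected cells may no longer be what their history implies.

That applies to IL-6 and IL-21 acting on freshly induced Tregs. Most of the CXCR5+ cells that emerge lack FoxP3, so the assay would mainly test non-regulatory cells. It would understate suppression and blame the follicular phenotype for damage done by the cytokines. The applicants may have in mind Tregs sorted from immunised mice, which do keep FoxP3 when given these cytokines with TGF-β.

I recommend a single culture, since TGF-β itself brings up both markers in naive mouse cells when endogenous IL-2 is left alone. Activate 4×10⁴ cells per 200 µL well on anti-CD3 and anti-CD28, coated at 2 µg/mL each. Supply TGF-β, anti-IFN-γ and anti-IL-4 from the outset, with no IL-6, IL-21, IL-2 or anti-IL-2. By day 3.5, some 40% or more should carry both markers. Use a FoxP3 reporter to sort double-positives, and confirm the protein by intracellular staining of a sorted sample before interpreting any IgG1 result.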